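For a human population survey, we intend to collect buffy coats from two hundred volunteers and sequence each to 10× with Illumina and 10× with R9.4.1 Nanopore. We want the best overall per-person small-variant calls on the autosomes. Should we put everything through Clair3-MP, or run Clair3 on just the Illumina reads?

You'd be adding noisy evidence to cleaner evidence, which can do net harm when the cleaner source is sufficient already. There is then little to rescue and plenty to disturb. That's how 10× R9.4.1 can roughly triple the error of 30× Illumina, with conflicting repeat alleles spoiling indels in particular.

Your Illumina depth, though, is 10×. Many heterozygous sites will have only one or two reads showing the alternative allele, or none, so the long reads supply evidence that you really lack.

Use both. Below roughly 15× Illumina, even 10× Nanopore helps, and at your depths you can expect overall error to fall by about half. Results vary between labs, so confirm the gain in your routine truth-sample validation, and go ahead with Clair3-MP on all the reads.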